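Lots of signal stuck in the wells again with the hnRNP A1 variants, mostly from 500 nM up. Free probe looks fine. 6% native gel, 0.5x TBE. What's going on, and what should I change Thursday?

Most likely the protein is self-associating. The glycine-rich tail of hnRNP A1 drives cooperative binding and aggregation, especially at low salt, making complexes too large to enter the gel. Aggregates already in the stocks are the next suspect.

For Thursday:

1. Spin freshly thawed protein at top speed for 10 minutes at 4 °C and remeasure the concentration. A substantial loss points to the stock.
2. Dilute in storage buffer and add protein last, aiming for 100 to 150 mM KCl, 0.01% NP-40 and 0.1 mg/mL BSA in the reaction.
3. Test your worst variant at 1 µM in the old buffer, the new buffer, and the new buffer with 10 or 100 µg/mL tRNA. Rescue by buffer suggests poor solubility, while rescue only by tRNA suggests proteins piling onto the probe. Competitor changes the apparent Kd, so match it across variants.
4. Flush the wells, pre-run for 30 minutes and run cold. If material still sticks, try a 4 to 5% gel at 37.5:1.

If free probe is gone before 500 nM, simply end the titration there. Otherwise, fit free probe depletion and call it an apparent affinity. For persistent sticking, keep a solubility tag on, or use the tailless UP1 fragment if your mutations are in the RRMs. If an RRM mutant still runs above wild type on the same gel, the mutation itself may favor multimers, so size its complex by gel filtration at several protein concentrations before comparing Kd values.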